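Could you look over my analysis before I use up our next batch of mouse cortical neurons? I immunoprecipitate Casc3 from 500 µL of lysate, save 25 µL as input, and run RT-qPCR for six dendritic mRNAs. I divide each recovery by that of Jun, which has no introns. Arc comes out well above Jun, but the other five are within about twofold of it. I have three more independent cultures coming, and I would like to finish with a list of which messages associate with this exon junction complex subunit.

Keep those five on your list until you have compared each with its own recovery in a control IP. In human cells, Casc3 and eIF4A3 crosslink to single-exon RNAs as a class above control levels, though less than to spliced RNAs. If Jun is threefold above background in your neurons, a message that is sixfold above background will appear only about twofold enriched.

For each new culture, proceed as follows.

1. Divide one lysate into an input and two equal IP portions. Add anti-Casc3 to one portion and the same mass of matched IgG to the other, then process them identically. This is the change that matters most.
2. Assay every amplicon in all three fractions. Treat Jun and two other intronless mRNAs as test transcripts, with no-RT controls to catch genomic DNA.
3. Calculate percent input = 100 × f × 2^(Cq_input − Cq_IP). With 25 µL of input and 500 µL per IP, f is 0.05.
4. Divide each amplicon's Casc3 percent input by its IgG percent input. Report both recoveries, and analyze the log ratios across cultures.
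5. Where IgG falls below the quantification limit, substitute that limit and give enrichment as a lower bound. Rank messages by percent input, since tiny denominators make ratios erratic.
6. Repeat after confirmed Casc3 knockdown, using each condition's own input. Specific recovery should fall. This checks for antibody cross-reactivity, which IgG cannot reveal.
7. If you also show ratios to Jun, label them as a preference for spliced RNA.

Findings vary between labs, and some intronless transcripts look negative in qualitative RIP. The human crosslinking evidence does not tell us the size of any bias in your neurons, and it could be negligible. Accept Jun as a negative only if it stays near IgG and is unaffected by knockdown.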